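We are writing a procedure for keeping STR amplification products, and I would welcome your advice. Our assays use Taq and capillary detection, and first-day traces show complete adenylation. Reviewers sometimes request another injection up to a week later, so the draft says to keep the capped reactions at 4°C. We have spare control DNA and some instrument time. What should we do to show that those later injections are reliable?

Make immediate freezing at −20°C your default. Complete adenylation does not mean the polymerase has finished. In refrigerated reactions it can append one more untemplated nucleotide, draining the correct peak, N, into N+1 until a normal allele may look like a variant.

Some primer and master mix combinations do this and others do not, and the evidence is too limited to predict which. Validate each assay this way:

1. Amplify control DNA and record a baseline trace straight away.
2. At the same time, split the remainder into frozen, refrigerated and room-temperature portions. If freezing is inconvenient, include one with about 3 mM EDTA or three volumes of formamide.
3. Inject each after one, four and seven days.
4. From peak heights, compute H(N+1)/[H(N) + H(N+1)] at every locus. Locate N from the baseline, because total conversion leaves a single peak.
5. Reject any storage condition in which that value climbs.

Your procedure should also warn against answering these split peaks with extra Taq or longer final extension, which both promote them. When a rerun has shifted, staff should use the original trace or amplify again.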